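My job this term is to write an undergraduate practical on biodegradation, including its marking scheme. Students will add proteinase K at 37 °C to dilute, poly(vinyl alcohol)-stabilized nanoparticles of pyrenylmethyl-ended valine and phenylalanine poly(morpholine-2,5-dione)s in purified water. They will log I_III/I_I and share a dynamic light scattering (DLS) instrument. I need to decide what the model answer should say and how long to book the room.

Before writing anything, I must confirm the direction alongside DLS, using triplicates with and without 2 mM NaOH for 24 hours at 37 °C. Valine's base response is still an open question. A model answer predicting a fall would be wrong, because digestion lifts the ratio from about 0.6 to a peak, followed by a partial decline. Peaks take roughly one to ten hours, so I'll rehearse before booking. Students mustn't call them completion, with a third or so of the count rate left. If only treated controls rise and lose counts, I'll award marks for ranking earlier peaks faster. Failing that, we'll use DLS.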